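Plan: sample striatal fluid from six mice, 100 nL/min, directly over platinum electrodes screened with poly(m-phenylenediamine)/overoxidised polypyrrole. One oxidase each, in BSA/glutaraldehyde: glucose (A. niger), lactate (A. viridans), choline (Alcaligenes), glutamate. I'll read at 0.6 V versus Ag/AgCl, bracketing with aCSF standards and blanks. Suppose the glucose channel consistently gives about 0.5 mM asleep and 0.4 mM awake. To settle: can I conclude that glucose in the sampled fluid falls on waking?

Consider a glucose molecule leaving the striatum. Once inside the probe, it is away from the cells that would consume it, and it is stable over a transit of seconds to minutes. It therefore arrives representing the fluid as sampled, with a delay that matters only near sleep-wake transitions.

At the enzyme, it is accompanied by similar molecules that might also be oxidised. However, A. niger glucose oxidase strongly prefers β-D-glucose. Mannose and galactose react at roughly a percent of its rate or less, and are much scarcer. To mimic your 0.1 mM difference, they would have to change by many millimolar, which is implausible. Any looser specificity in the other oxidases affects their own channels.

Our molecule also needs oxygen to produce peroxide, and it travels with ascorbate, which could oxidise directly at the electrode. Both can vary with arousal, but oxygen demand is modest at 0.5 mM glucose, and your polymers exclude most ascorbate. Increased oxygen or ascorbate leakage on waking would, if anything, add current and mask a fall.

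Yes, with stable bracketing standards, you can conclude that glucose in the sampled fluid falls by about 0.1 mM, or 20%, on waking.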